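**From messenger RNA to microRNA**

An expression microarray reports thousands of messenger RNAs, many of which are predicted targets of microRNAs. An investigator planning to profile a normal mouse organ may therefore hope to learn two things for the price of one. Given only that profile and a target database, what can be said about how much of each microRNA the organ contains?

Compare each microRNA family's expressed, conserved TargetScan targets with all expressed predicted targets, and shortlist families whose targets are lower. Such microRNAs are more abundant on average in mouse and human tissues, though not in heart.

Repression seems to imply the converse, yet in mouse tissue arrays, microRNAs with higher targets are not detectably scarcer than those with unshifted targets. Equal abundance has not been demonstrated either. Leave their abundance unassigned, and measure directly any microRNA whose presence or scarcity matters to the work.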